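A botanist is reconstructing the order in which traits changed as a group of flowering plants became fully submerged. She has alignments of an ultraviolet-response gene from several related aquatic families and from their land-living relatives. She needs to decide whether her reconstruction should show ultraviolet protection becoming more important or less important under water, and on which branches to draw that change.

Substitutions accumulate independently once families diverge, so each can have its own K in ω(aquatic) = ω(land)^K, where ω is dN/dS. A pooled RELAX fit allows only one. It follows that a family rich in substitutions can force a significant K > 1 despite relaxation elsewhere, wrongly placing intensification at the common ancestor.

She should therefore fit each predefined family, with its internal branches, against a fixed, explicit land reference, leaving other aquatics unlabelled and correcting for repeated testing. Matching directions justify a shared summary. Opposing directions must be drawn family by family.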